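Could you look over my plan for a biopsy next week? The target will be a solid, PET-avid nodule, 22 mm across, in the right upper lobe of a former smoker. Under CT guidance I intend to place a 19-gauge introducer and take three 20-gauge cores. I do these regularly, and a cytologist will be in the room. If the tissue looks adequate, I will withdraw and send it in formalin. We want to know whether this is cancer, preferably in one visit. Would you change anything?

Aspirate after your last core and send some of that material for a cell block, however good the tissue looks. In a solid nodule like yours, cores alone miss about one cancer in ten, and the block recovers about half of those. Roughly a third of the recovered cancers have cores that read as benign, so adequacy should not be your signal to stop.

Keep all three cores, because the block by itself misses about three cancers in ten. It helps because the two specimens fail partly in different patients. One workable technique is to remove the gun, fit a 10 mL syringe to the introducer and draw back before withdrawing. Put the portion for the block in 10% formalin. Omit the aspiration if your patient becomes unstable.

I would change my advice if your follow-up showed that your cores rarely miss, or that a fourth core recovers as many cancers, and a hundred biopsies would be too few to establish that equivalence. For next week, send both specimens, call malignancy in either one positive, and keep investigating if both are negative.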